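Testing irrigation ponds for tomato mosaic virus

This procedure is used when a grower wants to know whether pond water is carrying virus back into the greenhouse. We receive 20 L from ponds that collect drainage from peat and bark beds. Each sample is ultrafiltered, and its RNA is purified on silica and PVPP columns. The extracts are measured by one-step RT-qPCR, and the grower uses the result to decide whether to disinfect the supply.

1. Include T4 gene 32 protein (gp32) at 25 ng/µL as well as non-acetylated BSA at 400 ng/µL, both final. This step matters most. Humic material concentrates with the virus and can escape both columns, and BSA by itself may leave a contaminated pond testing negative. By binding single-stranded nucleic acids, gp32 probably supports reverse transcription, and it can restore several cycles.

2. Make the mix in bulk, because single-well amounts are too small to pipette. For one hundred 25 µL reactions, use 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA. Start with 5 µL of template per well. Give the standards the same mix so that they are comparable.

3. Never swap in betaine or a GC-rich enhancer, since either can cause RNA assays to fail.

4. Validate the recipe here. It is an unoptimized starting point with thin, mixed evidence, and cleaner extracts or inhibitor-tolerant kits may benefit little. Add target RNA to the most inhibitory pond extracts and to clean water. Run each with neither protein, BSA only, gp32 only, and both, in at least three wells apiece on one plate.

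5. Subtract water Ct from extract Ct to obtain ΔCt, accounting for virus already present. Fold suppression is about (1 + E)^ΔCt, with E as fractional efficiency. Adopt the formulation that fails least often and has the shortest delay.

6. Run a spiked well for every sample using the tomato mosaic virus assay itself. Inhibition can persist even in clear water, and a surrogate can look much less affected than the target.

7. Dilute or repurify any extract delayed by more than about two cycles, then retest. Dilution comes after additives because a tenfold step sacrifices about 3.3 cycles. If a negative remains inhibited, tell the grower that it is inconclusive.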